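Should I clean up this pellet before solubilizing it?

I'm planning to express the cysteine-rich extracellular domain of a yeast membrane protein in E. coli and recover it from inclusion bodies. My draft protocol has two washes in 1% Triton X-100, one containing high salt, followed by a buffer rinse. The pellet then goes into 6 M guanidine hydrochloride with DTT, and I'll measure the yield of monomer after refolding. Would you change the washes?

No, they suit this preparation.

The case in which they cause trouble involves certain misfolded, membrane-anchored proteins overexpressed in Saccharomyces cerevisiae. Washing those membranes in Triton and salt enlarges the disulfide-linked aggregates until they no longer dissolve in urea/thiourea/CHAPS/DTT. People who need that buffer for isoelectric focusing should extract their membranes directly.

You have bacterial inclusion bodies headed for 6 M guanidine with reductant, and that solvent dissolves even compact aggregates. The yeast origin of your domain and its many cysteines don't change this. Meanwhile, Triton removes bacterial lipids and membrane proteins that you would otherwise carry into refolding, so omitting it would just give you dirtier material.

Resuspend the pellet completely at each wash, since lumps trap contaminants, and use your final rinse to remove leftover detergent. Add the DTT fresh to the guanidine, mix until the pellet has dissolved, and spin out any debris. Measure the protein in the supernatant as the basis for your yield. Keep both Triton washes and carry on to refolding.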